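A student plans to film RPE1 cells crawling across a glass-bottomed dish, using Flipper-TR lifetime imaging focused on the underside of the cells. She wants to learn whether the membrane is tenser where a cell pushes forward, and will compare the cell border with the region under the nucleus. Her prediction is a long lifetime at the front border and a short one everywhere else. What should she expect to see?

**1. Will the front be the only border with a long lifetime?**

No. She should expect a rim of raised lifetime, 1–2 µm wide, at retracting edges too. In micropatterned HeLa, this rim even survives actin arrest. It probably arises because the optical slice at the outline includes membrane curving upward, and upper membrane has a longer lifetime than membrane beside glass, by about 0.25 ns in HeLa. A local change in packing or tension is also possible. Either way, border minus centre can wrongly credit the rim to protrusion.

**2. What will distinguish the front, and how should she measure it?**

Protruding RPE1 edges show a roughly linear inward decline over about 10 µm, continuing well past the rim. She should take images 10 min apart to avoid phototoxic actin arrest, and classify edges moving faster than 0.2 µm/min as protruding or retracting. She should then plot lifetime against distance for at least 10 µm inward from both kinds. Next she should add 1 µM latrunculin A for 30 min and repeat the profiles in cells that stay spread. Finally, she should fit slopes beyond the rim, either taking its width from the arrested cells or dropping the outer 2 µm. Any real signal in that strip is lost as well.

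**3. What should the drug do, and what can she conclude?**

The long decline will probably flatten, since blocking polymerization flattens the longer gradients in micropatterned HeLa. If it disappears, it depends on actin. A narrow peak that occurs at both kinds of edge and survives treatment is not evidence of protrusive tension. Converting lifetime into tension also takes calibration, because lipid composition can reverse the relationship in model bilayers. If her retracting and arrested edges prove flat, she can use the raw profiles. Otherwise, she should report the slope beyond the rim as her protrusion-linked measurement.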